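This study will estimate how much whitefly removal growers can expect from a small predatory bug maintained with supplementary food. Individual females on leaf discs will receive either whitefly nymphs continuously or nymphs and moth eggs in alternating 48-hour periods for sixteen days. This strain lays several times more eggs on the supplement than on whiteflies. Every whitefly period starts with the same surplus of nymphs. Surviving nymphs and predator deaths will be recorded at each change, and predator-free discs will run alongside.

The conventional projection scales whitefly-only consumption by time on whiteflies, which wrongly gives well-fed predators the appetite of undernourished ones. Supplemented females may pass most of a two-day gap on reserves, so that projection can run two- to threefold high.

We will therefore estimate consumption separately for each diet, correcting for losses on predator-free discs and using periods that the female survived. The ratio r will be mean consumption per whitefly period under alternation divided by that under continuous feeding. Overall relative removal will be r × f, where f, the fraction of time with whiteflies, is 0.5. Confidence intervals will come from resampling females, and starting food will be balanced.

Our planning value is r = 0.3, implying about 15% of continuous removal. Support for this value is limited and comes from other prey, so a pilot of several cycles will update it.

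An additional group will alternate moth eggs with no prey. Fecundity matching that of the egg-and-whitefly group will indicate that whiteflies add little nutrition between supplements.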